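Testers of antiviral coatings tend to regard bare steel as inert. Over a long wet incubation, however, steel can sharply reduce the virus recovered, and a working coating scores poorly against it. A plastic surface exposes the difference.

Similarly, cell biologists measure a protein's toxicity against a fluorescent tag. In cells with weak protein quality control, the tag can also kill, drawing the ratio towards one. Both yardsticks produce the effect being measured.

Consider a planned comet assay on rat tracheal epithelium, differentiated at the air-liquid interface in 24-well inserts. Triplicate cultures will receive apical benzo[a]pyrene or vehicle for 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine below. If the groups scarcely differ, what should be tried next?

This reference also contains active ingredients, and any signal they generate leaves less range for the treatment. Like steel or the tag, the repair inhibitors could make an active substance seem inert, here by breaking control DNA.

In human bronchial cultures, differentiation lowers tolerance of these inhibitors, for unknown reasons, and the standard pair raises background. Rat tissue may behave similarly, so compare vehicle inserts with and without inhibitors. Because trapping is needed to see adducts, also titrate downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine. That pair reveals about 0.57 µg/cm² benzo[a]pyrene in bronchial tissue. Start with that dose, and seek a noncytotoxic inhibitor level giving a clear response over controls no higher than 20–30% tail DNA.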